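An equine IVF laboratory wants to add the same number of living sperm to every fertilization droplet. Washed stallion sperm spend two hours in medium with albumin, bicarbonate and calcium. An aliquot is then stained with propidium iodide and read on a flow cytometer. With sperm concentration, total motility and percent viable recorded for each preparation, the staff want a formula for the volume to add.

This medium makes motile sperm stick head to head, while dead sperm tend to stay single. Let L be the true live fraction and q the share of live sperm remaining single. If the gate retains all dead sperm and rejects clumps, then:

Observed viability = qL / (qL + 1 − L).

Whenever live cells clump, this falls below L, often by 20–30 percentage points. Dead cells often lack acrosomes, so total acrosome reaction is inflated too. Since volume = live sperm wanted / (concentration × L), the droplets would receive too many sperm.

Because q is unknown, bring it toward one by dispersing the clumps. Dispersal damages living membranes, which dictates the order:

1. Record viability with a fixable amine-reactive dye for 30 minutes.
2. Fix in 2% paraformaldehyde and wash.
3. Treat with 1% Triton X-100 for 10 minutes, wash, and acquire in Accumax.

Take L as the dye-dim fraction. Swimming sperm should have intact membranes, so L should approach or exceed total motility. If it falls much more than four points short, look for clumps before calculating volumes.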